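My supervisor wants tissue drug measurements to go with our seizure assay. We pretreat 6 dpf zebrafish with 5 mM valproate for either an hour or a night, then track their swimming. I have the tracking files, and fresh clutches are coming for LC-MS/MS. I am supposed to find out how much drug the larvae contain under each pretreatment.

My first instinct is to treat overnight as the fully loaded condition, but that assumes the fish handle the drug the same way all night. Their livers and kidneys already work, and their drug content can drop while the bath stays unchanged. A better starting guess is 2–3% of the bath at one hour, and a third of that at both five minutes and eighteen hours. Continued protection would not prove that levels had held, since the effect can outlast a decline.

Support for that guess is slim and other groups' findings vary, so I need our own curve. I will harvest at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, with at least six larvae per tube, on three separate days. Each pool gets 15 seconds in 1% bovine serum albumin, as does a briefly dipped control. Matrix standards will span 5–500 µM in tissue.

I will also test the final bath and its pH and score health, because sluggish overnight fish could look protected.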